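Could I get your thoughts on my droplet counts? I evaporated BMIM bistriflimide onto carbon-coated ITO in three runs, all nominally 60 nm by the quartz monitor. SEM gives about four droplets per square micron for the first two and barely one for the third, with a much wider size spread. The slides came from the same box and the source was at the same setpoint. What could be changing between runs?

My best bet is that the third carbon surface was different. Droplet density is very sensitive to contamination and roughness, and slides from one box can differ in coating batch or time in air. Coat them together, keep the storage time fixed, and give them the same pump-down.

Next comes substrate temperature. A holder warmed by earlier runs lets the liquid diffuse farther and merge into fewer droplets. Put a thermocouple on it and start each run at the same temperature. Check the actual deposition times too, since the same setpoint can give a lower flux as the charge depletes, and slower deposition gives fewer droplets.

The wide size spread suggests coalescence, which can also continue after deposition. If the third sample waited longer or saw humid air, that becomes the leading suspect. Store samples dry and image them after a fixed delay.

First compare your logs and count five fresh fields per slide, including the center, to exclude a local patch. Then deposit onto spare pieces from the first and third carbon coatings side by side, if you have them. A persistent difference implicates the surface, while matching counts point to run conditions or aging. If neither explains it, compare droplet volume per area by AFM to check that the doses really matched. The liquid can also open up thin carbon, though usually at higher doses than yours, so look between the third sample's droplets at about 50,000× and exclude any areas showing bare ITO grains.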